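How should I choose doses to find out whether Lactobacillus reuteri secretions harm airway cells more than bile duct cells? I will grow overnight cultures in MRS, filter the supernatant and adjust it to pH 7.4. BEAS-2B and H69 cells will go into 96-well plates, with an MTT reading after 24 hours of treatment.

Acidity is the usual worry, but your pH adjustment covers that. I would look instead at the assumption that two kinds of cell can bear the same background treatment. When one is simply injured by it, its decline looks like a selective effect. A normally benign insect virus, for instance, seems to exclude a second virus especially well from mosquito cells lacking antiviral defences, probably because they are dying.

Your background treatment is MRS. About 3% can halve the BEAS-2B signal in a day, while H69 takes ten times more, so a shared high dose would falsely suggest that the bacteria target airway cells.

Titrate uninoculated, pH-matched broth on both lines first, halving from 4% to 0.0625% and extending towards 40% for H69. Find where each retains about 90% of its untreated signal, which may be below 1% for BEAS-2B. Dividing by a badly damaged control is unreliable, so calculate supernatant-to-broth ratios and compare the lines only at doses both tolerate.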